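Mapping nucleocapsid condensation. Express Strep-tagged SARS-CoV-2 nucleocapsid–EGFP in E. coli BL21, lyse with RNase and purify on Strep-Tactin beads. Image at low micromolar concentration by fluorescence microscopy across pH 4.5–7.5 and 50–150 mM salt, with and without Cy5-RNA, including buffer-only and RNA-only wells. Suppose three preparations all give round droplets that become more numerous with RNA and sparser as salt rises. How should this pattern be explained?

Nucleocapsid is a basic, dimeric protein with RNA-binding domains and long disordered regions, so it can make many simultaneous contacts with RNA. Salt screens those contacts, which would make condensation less favourable.

The protein wells differ from the blanks in containing EGFP as well as nucleocapsid, so the blanks cannot exclude a tag effect. However, EGFP self-associates with a dissociation constant of roughly 100 µM, far above the working concentration. It could add some cohesion inside a dense droplet and shift the phase boundary, but to explain the pattern it would have to supply both the RNA dependence and the salt sensitivity. An acidic protein with a weak, largely hydrophobic dimer interface is a poor candidate for either, and the tag is the same in wells with and without RNA.

One error that does not cancel is brightness across pH. EGFP has a pKa near 6 and is largely dark at pH 4.5, so droplets in acidic wells could be undercounted. This matters for the pH map, but barely affects RNA and salt comparisons at a fixed pH.

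Residual RNase or bacterial RNA fragments could also shift the baseline or shorten the added RNA. The RNase is added at lysis and should be greatly reduced by washing, and degradation would more readily weaken the RNA effect than create it.

The pattern is best explained as RNA-promoted, largely electrostatic condensation of nucleocapsid, with RNA bridging protein molecules and salt weakening the network. Cy5 enrichment in the droplets would confirm that they contain the RNA. The exact boundaries apply to this fusion protein, acidic wells should be scored by transmitted light, and calling the droplets liquid requires evidence such as fusion or recovery after photobleaching.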